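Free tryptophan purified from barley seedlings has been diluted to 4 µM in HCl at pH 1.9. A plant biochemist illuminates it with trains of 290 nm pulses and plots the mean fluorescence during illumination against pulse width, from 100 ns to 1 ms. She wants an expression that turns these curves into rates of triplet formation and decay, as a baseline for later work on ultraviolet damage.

1. Begin with triplet formation. Below saturation, molecules are excited at rate σΦ, the absorption cross section times the photon flux. With fluorescence lifetime τ and intersystem crossing rate kisc, triplets form at b = σΦ·τ·kisc.

2. Let triplets decay at rate kt. Their fraction T obeys dT/dt = b(1 − T) − kt·T. Hence T = A[1 − exp(−λt)], where λ = b + kt and A = b/λ.

3. Average the fluorescent fraction, 1 − T, over a pulse of width w. This gives F(w) = 1 − A + A[1 − exp(−λw)]/(λw), which can only fall as w grows.

4. Notice that this assumes the remaining molecules keep a constant brightness. In her solvent they do not. Excitation lowers the carboxyl pKa from about 2.5 to about 1, probably converting cations with a 1 ns lifetime into zwitterions with a 3 ns lifetime. Fluorescence gains a rising component over 0.5–10 µs, so fitting F(w) understates A or finds no triplet.

5. Separate the timescales. At pH 1.9, ground-state proton exchange runs at approximately k = 0.8×10⁶ s⁻¹ + 0.8×10⁹ M⁻¹s⁻¹ × [HEPES]. Without HEPES, k nearly matches kt in air. At 0.040 M, k is about 33×10⁶ s⁻¹, so equilibrium returns in about 30 ns and the extra zwitterions scarcely accumulate.

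6. Prepare the sample accordingly, with 0.477 g of HEPES per 50 mL, titrated with HCl before final dilution. Its usual buffering range is irrelevant to this role. Verify at maximum irradiance that curves converge across 0–40 mM.

7. Vary b and kt to determine them. Record at roughly 5–90 kW/cm² and 1% duty cycle, with and without oxygen. Fit globally, adding a radical relaxing in 60–100 µs and a slower dark state.

8. Finally, calculate kisc = b/(σΦ·τ) with τ for pH 1.9. Inserting 3 ns would make the result up to three times too small.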